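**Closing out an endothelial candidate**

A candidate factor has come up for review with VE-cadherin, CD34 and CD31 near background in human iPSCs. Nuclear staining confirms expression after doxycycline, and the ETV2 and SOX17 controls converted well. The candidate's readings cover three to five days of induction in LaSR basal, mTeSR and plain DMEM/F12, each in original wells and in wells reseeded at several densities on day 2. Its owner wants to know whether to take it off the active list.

1. **Read the conditions behind the score.** A capable factor can look inactive when cells are never passaged or are induced in just one base medium. This candidate stayed low in three media, both with and without replating, so that concern does not apply.

2. **Accept the negative result.** The protein was present, which excludes failed induction. The positive controls show that the cells could convert and that the assay could detect them. All three markers agree, so reliance on one marker has not hidden a response.

3. **Remove the candidate from the active list.** Density and induction length have also been covered, and further optimisation is hard to justify. There is no need to wait for an FGF2 series, since its main known benefit is raising CD31 in SOX17 cultures that are already converting.

4. **Archive the construct, plate maps and flow files.** Record that the factor alone did not produce endothelium in this line under the listed conditions. That wording tells later users what was excluded. Move on to the next candidate.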